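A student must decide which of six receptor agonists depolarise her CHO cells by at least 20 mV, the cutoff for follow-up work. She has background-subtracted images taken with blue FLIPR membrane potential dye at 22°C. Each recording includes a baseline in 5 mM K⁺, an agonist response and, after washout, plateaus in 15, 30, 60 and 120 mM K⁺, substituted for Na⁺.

**1. How should she obtain millivolts?**

She should regress ln(F/F0) on ln(K/5) for the steps above 10 mM, with F0 as baseline fluorescence, allowing an intercept and checking linearity. If K⁺ dominates the potential, this Nernst slope equals |z|, the magnitude of the dye's apparent charge. Then ΔV = (25.4 mV/|z|) × ln(F/F0) can come within about 10% of voltage clamp.

**2. Why might Goldman-Hodgkin-Katz voltages with published permeabilities change her shortlist?**

Overstated Na⁺ and Cl⁻ terms shrink the calculated voltage span and inflate |z|. She should expect z near −0.7 and suspect underestimation at magnitudes of 1 or more. If |z| were inflated from 0.7 to 1.4, a true 30 mV response would read 15 mV, and she would discard a qualifying agonist.

**3. Could she select agonists using a slope of 0.3?**

She would need electrical verification first. A slope well below 0.6 may mean the cells depolarise less than Nernst predicts, as CHO and even HEK cells can. Responses could be exaggerated twofold or more, letting weak agonists pass. The benchmark itself rests on limited evidence, so perforated-patch clamp during imaging is the best test.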